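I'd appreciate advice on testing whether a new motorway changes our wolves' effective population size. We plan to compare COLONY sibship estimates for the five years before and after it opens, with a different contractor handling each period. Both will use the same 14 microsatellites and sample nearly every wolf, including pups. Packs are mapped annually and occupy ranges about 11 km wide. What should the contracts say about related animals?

Whatever you leave unspecified may change along with the contractor. When an analytical choice switches at the same moment as the treatment, their effects can't be told apart.

The choice here is the distance within which close relatives are discarded. Imagine the first team uses 10 km and the second, hoping to be thorough, uses 25 km. Simple theory says the second figure should rise, so a fall would seem especially convincing. Yet with wolves sampled this fully, that widening alone can reduce Ne by 35-45%. Why it happens, and how widely, remains unknown, but you could end up blaming the road for it.

Require both teams to thin first-degree pairs within about one territory, 11 km, using the same relatedness threshold. Ask for identical shorter and longer runs too, with sample sizes, and compare periods only at matching distances. Finally, have them check each estimate against the number of packs, which roughly equals demographic Ne in European wolves, and confirm that the chosen distance tracks it in both periods.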